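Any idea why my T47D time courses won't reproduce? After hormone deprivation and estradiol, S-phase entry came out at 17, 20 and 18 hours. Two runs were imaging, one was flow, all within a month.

Those look reproducible to me. Entry at 17, 20 and 18 hours gives a mean of about 18 with a standard deviation of 1.5, which is ordinary for independent hormone deprivation and release experiments, especially across two methods. If you sampled every two or three hours, the whole spread is about one sampling interval.

Imaging and flow also needn't give the same number. A reporter rise, first EdU incorporation and a measurable increase in DNA content are different events, and DNA content alone calls entry late. I'd reanalyse all three with one definition, such as the time to half the maximal rise above baseline, and report the individual values with the method marked.

If you need tighter timing for the next experiment, these are the things worth standardising:

1. Keep the deprivation constant. Use one lot of charcoal-stripped serum in phenol red-free medium, with the same washes and duration, commonly about three days, because residual hormone changes the depth of arrest.

2. Seed the same number of cells from a narrow passage range. Aim for roughly 40 to 60% confluence at stimulation, and break up clumps well, as local crowding affects the response.

3. Add estradiol the same way each time. A fresh dilution to 10 nM in warm medium is typical, with a matched vehicle control to show how many cells escaped arrest.

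4. Use one readout for comparisons. A 30 minute EdU pulse every two hours from about 12 to 26 hours should cover the rise. Starting two sets of wells 12 hours apart saves you sampling overnight, provided you stagger their deprivation too.

When you test a treatment, run its control alongside and compare the shift within each experiment, which cancels much of the variation between days. I'd only start troubleshooting if the responding fraction fell substantially, the vehicle background climbed, or entry drifted steadily later with passage. Otherwise, you have three usable runs and can carry on.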